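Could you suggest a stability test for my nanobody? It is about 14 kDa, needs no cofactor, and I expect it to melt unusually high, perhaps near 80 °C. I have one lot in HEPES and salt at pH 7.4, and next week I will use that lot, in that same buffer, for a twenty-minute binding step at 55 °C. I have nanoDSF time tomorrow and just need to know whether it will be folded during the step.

Melt the lot just as it is, in the buffer you will use next week. Fill three capillaries at your working concentration, or as near as the signal allows, and heat them from 20 to 95 °C at about 1 °C per minute. Note where the transition starts as well as its midpoint. Since your step involves a hold, also keep an aliquot at 55 °C for twenty minutes and watch for drifting fluorescence or cloudiness.

A surprisingly high melting temperature in a small domain sometimes drops after Chelex treatment, probably because stray metal was stabilizing the fold. That would call for comparing treated and untreated samples if you were claiming a value for the nanobody itself. But you are using this very lot in this very buffer, so anything helping it in the capillary will also be present in the binding step. Stripping it would describe a sample you will never use.

Write the value down "as purified", with the lot and buffer. With an onset well above 55 °C and a steady hold, go ahead with your experiment.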